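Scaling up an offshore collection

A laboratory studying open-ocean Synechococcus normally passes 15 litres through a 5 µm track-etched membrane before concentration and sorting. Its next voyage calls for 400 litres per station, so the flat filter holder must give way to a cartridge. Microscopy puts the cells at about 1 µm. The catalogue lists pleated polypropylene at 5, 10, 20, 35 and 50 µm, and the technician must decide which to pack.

Choosing by cell diameter would overestimate the harvest. Fibrous media capture particles much smaller than their rating, and even a pleated 20 µm element may sacrifice roughly two cells in five. Begin at 35 µm, where yield can approach that of the membrane. Because this figure is only provisionally established, verify it with replicate passes of culture through the complete apparatus, followed by natural water at full volume. Calculate recovery as cells collected over cells introduced, each being concentration times volume. Adopt the cartridge if its recovery is close to the membrane's, and otherwise test the next grade up.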